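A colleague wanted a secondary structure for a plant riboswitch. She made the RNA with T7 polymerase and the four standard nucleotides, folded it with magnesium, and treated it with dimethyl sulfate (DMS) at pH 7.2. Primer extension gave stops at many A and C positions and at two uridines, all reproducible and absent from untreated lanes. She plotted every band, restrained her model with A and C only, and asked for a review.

Her analysis can stand. In RNA from cells, reproducible DMS stops at U may mark pseudouridine, and they call for mapping with the carbodiimide CMCT before anyone credits them to folding. Reports on that link are mixed, so it needs checking in each cellular RNA. Her molecule, however, was transcribed from standard nucleotides and never met a modifying enzyme, so there is no pseudouridine to find. She should go ahead with the A and C model and leave both U bands in the plot, where they may reflect an unusual local environment.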